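How can a close fit give a wrong number? My reading on plastics offers one way. Pollutants enter in a rush and then a trickle, and a lone exponential pinned at zero copes by overstating the rate constant.

The muscle MRI literature offers another. Tell the model that water diffuses more freely than it does, and it explains the sluggish movement it sees by shrinking the fibres. Either way, something locked is wrong and something unlocked pays for it.

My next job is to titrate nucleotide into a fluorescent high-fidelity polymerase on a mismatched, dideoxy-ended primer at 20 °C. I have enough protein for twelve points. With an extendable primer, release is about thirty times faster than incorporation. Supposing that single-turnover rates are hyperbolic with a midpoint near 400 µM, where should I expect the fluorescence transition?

Predicting 400 µM locks in a single nucleotide-dependent step. That is my pinned origin or fixed diffusivity, and the midpoint would carry its error. I could spend most of my points above the transition.

The direction I have to take from the one characterised polymerase and mismatch. There, despite slow chemistry, net Kd is some four- to thirteenfold below the rate midpoint, possibly because a second nucleotide promotes incorporation. I'll tentatively expect 30 to 100 µM, and space points from about 3 µM into the millimolar range. Since the dideoxy end may explain part of any gap, I'll follow with normal-primer stopped-flow, fit binding and product data together, and report Kd and midpoint separately, naming each primer.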